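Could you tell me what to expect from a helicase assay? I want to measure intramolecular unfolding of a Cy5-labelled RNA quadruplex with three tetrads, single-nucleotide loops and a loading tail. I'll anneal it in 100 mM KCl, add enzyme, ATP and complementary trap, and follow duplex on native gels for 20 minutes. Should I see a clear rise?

You're assigning a whole signal to one source, which overestimates it whenever others contribute. When brain-alignment software is scored against human landmarks, for instance, most of the apparent software error can be the human's.

Your second contributor would be intermolecular quadruplex, which can form during annealing and yields the same duplex. Your tight intramolecular fold may resist the enzyme, although helicases differ. You could therefore see a clear rise and wrongly conclude that it had opened.

Look for three bands, typically intramolecular fastest, then duplex, then intermolecular. Annealing in lithium should weaken the last. Plot each as a fraction of its lane, with and without helicase, and take unfolding as 1 − m(t)/m(0), where m is the intramolecular fraction. A flat m means no detectable intramolecular unfolding, however bright the duplex becomes.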